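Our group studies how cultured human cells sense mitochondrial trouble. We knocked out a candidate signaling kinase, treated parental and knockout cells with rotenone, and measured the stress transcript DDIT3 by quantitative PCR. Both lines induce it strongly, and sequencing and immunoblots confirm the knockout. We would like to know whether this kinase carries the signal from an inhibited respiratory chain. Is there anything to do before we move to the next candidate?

The usual approach treats rotenone as equivalent to respiratory inhibition and dismisses the kinase because induction persists. However, a compound can reach the same gene by a second route and conceal a real relay. Rotenone, for instance, can also disturb microtubules.

Compare both lines using rotenone, another Complex I inhibitor such as piericidin A, and antimycin A. Confirm that each dose suppresses oxygen consumption, and run a time course in medium where the cells rely on respiration but stay viable.

For each compound, calculate (knockout treated − knockout untreated)/(parental treated − parental untreated) from linear expression values. Low retention with the other inhibitors implicates the kinase, whatever rotenone does.

Then give rotenone to cells lacking functional Complex I, in medium that supports them. Compare them with their own untreated baseline, which may be elevated. Continued induction points to another route.

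This masking is known for cyanide at Candida albicans AOX2, so only your controls can establish it here. If the inhibitors all show high retention and target loss abolishes induction, move on.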